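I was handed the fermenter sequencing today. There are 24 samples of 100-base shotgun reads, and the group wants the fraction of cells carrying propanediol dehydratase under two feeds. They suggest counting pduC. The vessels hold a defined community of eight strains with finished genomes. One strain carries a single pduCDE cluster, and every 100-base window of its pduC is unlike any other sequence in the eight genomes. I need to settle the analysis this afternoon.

The standard route is to count the catalytic gene and normalize to single-copy genes, and its weakness is that short fragments of other proteins can pass as the marker. In an uncharacterized community, that background can swamp a rare pathway and even reverse its trend, however good the references are. If these were fecal samples, I would count three required subunits and insist that their abundances, lineages and trends matched.

Is there anything here that could supply such fragments? I know all eight genomes, and nothing else in them resembles any read-length piece of pduC. I also know that its one copy sits with both partners. A read that maps there comes from the carrier, so comparing subunits would resolve nothing.

I will use pduC as suggested. I'll map the reads to the eight genomes, divide pduC hits by gene length, and divide that by the mean hits per length of several universal single-copy genes, each summed across strains. Then I'll compare the feeds and label the result as the fraction of cells encoding the enzyme.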